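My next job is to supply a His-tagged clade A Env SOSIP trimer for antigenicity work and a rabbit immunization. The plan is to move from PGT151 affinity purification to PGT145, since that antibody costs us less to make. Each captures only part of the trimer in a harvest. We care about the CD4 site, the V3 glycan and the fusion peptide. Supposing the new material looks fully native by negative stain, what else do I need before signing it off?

A column that captures part of a mixed population selects whole molecules, so features far from its own epitope can shift too. Native-looking images won't tell me whether our three sites bind as before. In CZA97.012, PGT145 purification gives lower fusion-peptide antibody binding than PGT151 purification, perhaps through glycans and perhaps through conformation. Ours is another strain, so I can't borrow that direction.

First, I'll split a small harvest between the columns, elute each with 3 M MgCl2 and run identical size exclusion. That leaves the column as the only variable.

Next, I'll capture equal amounts by the tag in replicate ELISA wells. I'll titrate VRC01, PGT121 and a fusion-peptide antibody, along with PGT145 and PGT151 themselves.

If any curves separate, I'll confirm with a second harvest and surface plasmon resonance. For that, I'll capture about 250 RU of trimer by its His tag and inject IgG against each epitope cluster at 500 nM, with 300 s of association and 600 s of dissociation. This costs material, and it reveals a bias without removing it.

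If we also want to compare glycans, I'll reserve about 50 μg of each preparation for site-specific LC-MS, since individual sites can run against the global profile. A glycosidase-based method may give the class at sites missed as intact glycopeptides. A glycan difference still wouldn't prove the cause.

If binding differs and we later want broad coverage, I'd first try 2G12 followed by size exclusion, or a mixture of preparations. However, 2G12 enriches its own epitope, and neither option has an established immunization benefit.

For now, matching curves mean I choose on yield and cost. Differing curves mean I take the column that best preserves our three sites. Either way, every rabbit group being compared gets trimer from the same column.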